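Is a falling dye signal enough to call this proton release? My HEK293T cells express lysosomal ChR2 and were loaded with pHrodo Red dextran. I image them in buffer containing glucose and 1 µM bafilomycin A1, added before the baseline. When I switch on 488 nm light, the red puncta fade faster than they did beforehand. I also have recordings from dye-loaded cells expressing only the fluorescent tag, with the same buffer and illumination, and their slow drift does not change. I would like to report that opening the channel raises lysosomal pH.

Plot the ChR2 and tag-only traces together and read the extra dimming as alkalinisation, just as you intended. For each cell, subtract background and divide by the prestimulation fluorescence to get F/F0. pHrodo loses brightness as pH rises, and your control accounts for bleaching and for the drift that happens without a channel.

The time to distrust the simple leak picture is when V-ATPase is running. Under that condition, lysosomal ChR2 acidifies the lumen in HEK293T cells, possibly because cation efflux lets the pump work harder. Someone who needed to raise pH without inhibitors would use NpHR3.0 and 594 nm light instead.

Your buffer contains bafilomycin, so the pump is already blocked and cannot outweigh the leak. Opening ChR2 lets the remaining acidity escape, and you have no reason to change constructs.

State that light raised lysosomal pH in the presence of bafilomycin, and give the drug timing. Report the change as relative fluorescence unless you have calibrated the dye in pH units.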